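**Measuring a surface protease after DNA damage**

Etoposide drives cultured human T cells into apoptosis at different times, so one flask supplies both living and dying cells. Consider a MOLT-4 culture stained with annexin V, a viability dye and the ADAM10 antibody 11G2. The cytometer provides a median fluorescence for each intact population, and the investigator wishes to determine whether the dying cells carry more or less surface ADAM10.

Antibody fluorescence counts only reachable epitopes. Apoptotic T cells can become almost 11G2-negative despite increased ADAM10-dependent shedding, probably because exposed phosphatidylserine tilts the binding site toward the membrane. These medians alone therefore cannot compare abundance.

Instead, sort intact annexin V-positive and annexin V-negative cells, label equal numbers on ice with membrane-impermeant biotin, quench and lyse. Compare mature ADAM10 in the streptavidin-captured fractions by denaturing immunoblot, with no-biotin and cytosolic-protein controls. This measurement is necessary because masking is only inferred, and some protein may truly be lost.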